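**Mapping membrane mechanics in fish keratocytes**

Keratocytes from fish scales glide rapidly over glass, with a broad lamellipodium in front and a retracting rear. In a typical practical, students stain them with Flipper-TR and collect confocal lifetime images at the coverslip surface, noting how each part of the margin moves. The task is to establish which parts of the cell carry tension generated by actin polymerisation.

A long lifetime at the margin is insufficient evidence. Attachment to glass lowers lifetime by about a quarter of a nanosecond, and the section includes unattached membrane at the perimeter. Expect a border 1–2 µm wide even at the rear. The informative feature is the slope inside it.

1. Measure your own offset by imaging the upper membrane of the cell body, about 3 µm higher.
2. Divide the margin into advancing, quiet and retracting sectors at ±0.2 µm/min.
3. Average lifetime by inward distance, covering 10 µm or more where possible.
4. Repeat after arresting actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632.
5. Subtract arrested from untreated profiles in cells of similar shape. If shapes differ, omit the outer 2 µm and compare slopes.

Polymerisation-driven tension appears as a roughly linear decline over about 10 µm, which arrest abolishes while sparing the border.

These figures come from mammalian cells, so verify the offset and the arrest in keratocytes. Their thin lamellipodium also puts both membranes within one section, so treat any step at the cell body cautiously.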